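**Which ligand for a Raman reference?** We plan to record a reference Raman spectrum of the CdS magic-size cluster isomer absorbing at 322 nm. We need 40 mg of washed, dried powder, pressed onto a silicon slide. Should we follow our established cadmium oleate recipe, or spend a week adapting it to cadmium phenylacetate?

**Best answer.** Your reference will describe whatever survives isolation. Handling can remake a delicate species, and the newcomers then pass for the original. Chemists meet this when heating amino acid derivatives with base to join them: pure ingredients can yield mixed stereoisomers, probably because base removes and returns protons.

Your vulnerable step is washing. Any larger particles formed there would contribute bands that you would assign to the cluster.

Spend the week. Oleate-capped clusters can partly become ordinary quantum dots during purification, whereas phenylacetate-capped ones can come through intact. The reason is unknown and laboratories' results are mixed, so compare absorption before washing, after each wash and after drying. The peak should stay put, about 10 nm wide, with nothing new at longer wavelengths.

Control temperature through drying, storage and measurement too. Even powder can switch from the 322 to the 311 nm isomer at 15 °C, and back at 50 °C. Skip the refrigerator, measure promptly at low laser power, and repeat the absorption spectrum afterwards.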